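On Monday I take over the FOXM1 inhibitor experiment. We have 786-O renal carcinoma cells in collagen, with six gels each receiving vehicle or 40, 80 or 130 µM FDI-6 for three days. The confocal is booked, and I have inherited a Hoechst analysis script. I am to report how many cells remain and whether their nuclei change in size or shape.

A quick run of that script could exaggerate cell loss while understating nuclear damage. At the top dose, perhaps half the cells could lack a visible nucleus, mostly without turning ethidium-positive. They would never enter the results, and fragments from other cells would be counted as extras. That estimate has a thin basis, so I need to measure it here, starting from cell bodies.

I will give the live gels 30 minutes in 2 µM calcein-AM and 4 µM ethidium homodimer-1, with 5 µg/mL Hoechst 33342 present for the last 8. Transmitted light will help me find dim cells.

The decisive step is segmenting calcein without nuclear seeds. I will also turn off roundness filtering to keep thin, protruding cells. Ethidium-positive dead cells get added, and transmitted-light-only bodies get flagged. Each body becomes a row, except that clusters I cannot split are reported as colonies, by number and size.

Next I will find DNA independently and link each piece to its surrounding body. My thresholds will come from background and depth-matched vehicle cells, and I will view treated cells before deciding what counts as debris. Every row receives a fragment count, total nuclear size and an intact, fragmented or undetectable label. For the last group, size and shape stay empty, since zeros would masquerade as shrinkage.

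My summary for each gel will give total cells, the fragmented fraction and f, the share of all cells with no detectable nucleus. Every morphology plot will carry f, because it represents only 1 − f of the cells.

To validate this, I need blinded body counts in all four conditions, vehicle f close to zero, a full-stack search for missed nuclei, and dye-free treated gels to reveal drug fluorescence. I will also fix gels for a second DNA dye, as quenching or altered dye transport could hide DNA. I will make no claim about division from calcein alone.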